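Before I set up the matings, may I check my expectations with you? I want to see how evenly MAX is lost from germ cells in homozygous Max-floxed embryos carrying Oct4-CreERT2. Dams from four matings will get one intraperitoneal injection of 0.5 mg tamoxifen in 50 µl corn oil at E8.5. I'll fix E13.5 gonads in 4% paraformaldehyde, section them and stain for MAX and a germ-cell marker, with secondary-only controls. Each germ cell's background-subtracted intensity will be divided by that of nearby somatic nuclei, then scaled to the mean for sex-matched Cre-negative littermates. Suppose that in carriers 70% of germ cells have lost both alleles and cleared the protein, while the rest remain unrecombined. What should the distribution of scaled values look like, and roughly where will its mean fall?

Your normalisation works if somatic MAX is the same in carriers and their littermates, so the first thing to consider is whether Cre also reaches the reference cells. Oct4 is expressed throughout the epiblast, and an early injection could delete Max in precursors of the gonadal soma, lowering the denominator only in carriers. By E8.5, however, somatic Oct4 is fading, and tamoxifen takes several more hours to act, so recombination should be largely confined to germ cells. Even if 10% of reference nuclei lost MAX, averaging them would only move unrecombined germ cells to about 1.1 and the overall mean to about 0.33. It would take extensive deletion to mislead you, and that would show as MAX-negative somatic nuclei in the same sections.

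The other concern is nonspecific binding of the primary antibody, which secondary-only controls do not measure. Being additive, it would not cancel in the ratio. If it made up a tenth of the control germ-cell signal, null cells would sit at 0.1 and the mean at 0.37. It would need to be a large share of the signal to merge the two populations, and nothing here suggests that. Staining differences between sections should largely cancel against neighbouring nuclei, while sex-matched littermates account for the normal germ-to-soma difference and tamoxifen exposure.

You should therefore expect a bimodal distribution, with about 70% of germ cells in a peak near zero and 30% in a broader peak around 1, resembling the Cre-negative distribution. The mean will be about 0.7 × 0 + 0.3 × 1 = 0.3, or slightly higher with residual background. Few cells will actually lie at that mean, so show the distribution and report the MAX-negative fraction per embryo, which describes the germ cells present at E13.5. You can set up the matings as planned.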